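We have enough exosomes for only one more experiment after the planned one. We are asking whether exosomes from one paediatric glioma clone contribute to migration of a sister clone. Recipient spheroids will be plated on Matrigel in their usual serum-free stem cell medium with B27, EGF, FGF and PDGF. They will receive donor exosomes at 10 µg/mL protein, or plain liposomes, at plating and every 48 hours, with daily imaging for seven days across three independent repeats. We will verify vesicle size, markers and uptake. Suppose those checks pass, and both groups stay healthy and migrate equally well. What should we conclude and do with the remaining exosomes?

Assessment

Equal migration would tell us that adding donor exosomes changes little under these conditions, so much depends on what the control already contains. The medium is serum-free, which removes bovine serum vesicles as a serious concern. Liposomes can affect membranes, but they lack protein and RNA cargo, and would be unlikely to match a cargo-driven response throughout seven days. Failed delivery is also unlikely, given repeated dosing and verified uptake.

The control is not free of exosomes, however, because the recipient cells make their own. They release them continuously into the narrow spaces within a spheroid, where even modest secretion can produce a high local concentration. Our preparation arrives from outside every 48 hours, and sister clones probably share much of their cargo. If resident vesicles already bring the response near its plateau, we would be comparing enough exosomes with more than enough. Both groups could then migrate equally even if donor exosomes were fully capable of supporting movement.

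EGF, FGF and PDGF could also raise baseline migration and hide an increment. Withdrawing them would alter survival and proliferation, though, while leaving the recipients' vesicles in place. Lowering vesicle release addresses our question more directly, and if migration falls in complete medium, we will know those factors leave room for a rescue.

We should therefore conclude only that supplementation had no detectable effect, with a substantial risk that endogenous exosomes masked a contribution. We are confident about that limit, though unsure whether a donor effect exists. The remaining material should go to one rescue experiment, comparing donor exosomes with liposomes in recipients whose secretion is reduced by GW4869, alongside vehicle-treated spheroids. Before thawing any, we should find an inhibitor dose that lowers vesicle release and migration without reducing viability or cell number, and keep the stock frozen if none does. Restored migration would show that donor exosomes can support the sister clone's movement, although it would not make that ability unique to the donor.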